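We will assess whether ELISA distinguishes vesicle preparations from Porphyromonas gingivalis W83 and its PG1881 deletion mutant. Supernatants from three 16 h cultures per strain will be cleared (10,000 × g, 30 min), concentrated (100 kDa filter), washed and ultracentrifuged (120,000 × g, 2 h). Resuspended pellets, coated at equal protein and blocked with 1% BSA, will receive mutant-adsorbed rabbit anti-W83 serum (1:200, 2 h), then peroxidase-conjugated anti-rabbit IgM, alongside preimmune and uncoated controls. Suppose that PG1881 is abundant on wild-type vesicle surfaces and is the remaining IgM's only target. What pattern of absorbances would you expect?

Adsorption with the mutant leaves IgM that, by the stated assumption, recognises only PG1881. The vesicles are collected and coated without heating or detergent, so their abundant surface protein should remain accessible, and its repeated display favours multivalent IgM binding.

Protein aggregates could accompany the vesicles through filtration and ultracentrifugation. To erase the strain difference, however, they would have to bind IgM nonspecifically about as strongly as abundant antigen binds it specifically. That is unlikely after adsorption and blocking, and the mutant and preimmune wells would expose it. Aggregates or free polymers containing PG1881 could add to the wild-type signal, but would reinforce the distinction. A density gradient would be needed only to establish what fraction of the signal is vesicle-bound.

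Gingipains on the vesicles could also cleave antibody or blocking protein during incubation. Their activity depends on reducing conditions, which ordinary ELISA buffers lack, and serum supplies competing protein and inhibitors. Some loss of signal is possible, but its abolition is unlikely.

Wild-type preparations from all three cultures should therefore give clearly high absorbances with adsorbed serum. Mutant preparations should read near background, alongside the preimmune and uncoated controls, with perhaps a little extra signal from natural IgM in the unadsorbed preimmune serum. Absolute values will depend on coating and development time, but the ELISA should readily distinguish the two preparations.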